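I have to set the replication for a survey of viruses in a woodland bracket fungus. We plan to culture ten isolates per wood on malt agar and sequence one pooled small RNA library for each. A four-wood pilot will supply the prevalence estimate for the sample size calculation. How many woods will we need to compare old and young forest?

The calculation inherits whatever the pilot misses, and the pilot detects something the host makes in response to infection. If a host can be affected without making that product, the count comes out low. Kidney cells on chips can die without releasing their usual injury marker, even though a control drug releases it well.

Here the product comes from fungal RNA silencing. In field plants, deep libraries can appear negative with most or all pooled individuals RT-PCR positive, possibly because silencing is weak. For this fungus that is only a suspicion, but false zeros would distort both my baseline and the variation between woods.

I won't fix the number yet, or use a strong library to set a detection limit for the others. I'll keep all forty extracts and test each by RT-PCR for every candidate virus, with controls and sequenced products. Positives from blank pools would confirm the problem. The individual counts, and their spread among woods, will go into the sample size calculation.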